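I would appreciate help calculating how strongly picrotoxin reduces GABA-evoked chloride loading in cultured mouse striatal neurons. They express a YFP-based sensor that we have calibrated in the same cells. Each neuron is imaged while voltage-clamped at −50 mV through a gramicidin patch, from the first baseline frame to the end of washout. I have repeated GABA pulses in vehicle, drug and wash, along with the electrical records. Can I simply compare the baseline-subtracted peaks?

Yes, you can. That comparison needs extra care when a neuron's voltage is free to move, because a blocker may depolarize it and pull chloride in by other pathways. In that case, you would repeat the treatment in low external chloride and measure the voltage change. Your neurons stay at −50 mV throughout, so the drug cannot load them that way, and the standard analysis applies.

1. Apply your normal recording criteria. Keep cells with stable access resistance and an intact perforated patch, since rupture would let the pipette solution set internal chloride.

2. Subtract background from each imaging channel, calculate the ratio, and convert it to concentration with your calibration. Do this before taking percentages, because the sensor's response is not linear. Flag values outside the calibrated range.

3. For each GABA pulse, average a fixed window just before application and subtract that value from the peak. Use the same windows in every condition. Include only pulses delivered after the drug had equilibrated and the preceding response had recovered.

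4. Average the repeats within each cell and condition. Then calculate percent inhibition as 100 × (1 − response in picrotoxin / response in vehicle).

5. Compare the washout responses with the initial ones. Recovery argues against rundown, although picrotoxin may wash out slowly. You can also check that the GABA-evoked charge in your electrical records falls along with the optical response.

6. Plot the paired values and report mean inhibition with a confidence interval. State how many cells and independent cultures contributed, and avoid counting repeated pulses as separate samples. Show baseline and recovery alongside the peaks.

Describe the result as inhibition of GABA-evoked chloride accumulation at −50 mV, giving both drug concentrations and the pulse duration. The recordings you already have are sufficient for that question.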